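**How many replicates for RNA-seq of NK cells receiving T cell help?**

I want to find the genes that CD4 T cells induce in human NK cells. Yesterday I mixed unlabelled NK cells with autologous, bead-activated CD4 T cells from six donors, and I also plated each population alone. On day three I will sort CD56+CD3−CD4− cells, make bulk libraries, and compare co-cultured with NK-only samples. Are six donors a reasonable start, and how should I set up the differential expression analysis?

The CD3−CD4− sort after three days of shared culture matters more than your replicate number. NK cells can acquire CD3 from activated T cells they touch, and also stain dimly for CD4. You could lose up to a third or more, probably including the very cells that received help. Extra donors cannot restore cells that never reached the tube.

It is too late for a pre-culture dye, so use positive markers.

1. Break up conjugates with EDTA and pipetting. Stain for viability, CD56, NKp46, CD16, CD3 and CD4, and draw a tight live singlet gate.
2. Take CD56+ cells expressing either NKp46 or CD16. CD56 alone lets in activated T cells, while insisting on CD16 loses NK cells. Check this gate against your T-only wells.
3. View CD3 against CD4 last. Collect negative and dim cells, rejecting those as bright as that well's T cells. NK-only or fluorescence-minus-one boundaries would be too low. Avoid magnetic CD3 depletion beforehand.
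4. Sort every condition this way, and record 1 − (strict count/inclusive count) per donor.
5. Reanalyse an aliquot. As starting targets, aim for at least 95–98% of live cells with NK markers and under about 0.5% T cells or conjugates. Dim CD3 or CD4 alone is not contamination.
6. If the populations overlap, collect CD3-dim NK cells separately and check by microscopy that they are single. Their CD5, CD4 and CD40LG transcripts should be far below those of sorted T cells.

Six donors are a reasonable start, and you can fit a paired model with the design ~ donor + condition.

The evidence here is thin. Both the dye-free gate and the expected weakening of expression differences rest on reasoning, so do the checks, and label the NK cells with CFSE before mixing next time.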